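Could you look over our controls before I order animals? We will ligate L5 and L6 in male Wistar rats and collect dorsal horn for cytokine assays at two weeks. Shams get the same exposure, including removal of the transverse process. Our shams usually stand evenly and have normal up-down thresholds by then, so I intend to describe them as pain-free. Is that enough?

No. Such shams can still overreact to painful forces, which threshold testing misses. Add naive rats, and test everyone preoperatively and on day 14 with filaments up to about 100 g. Grade responses as 0 (none), 1 (contraction), 2 (withdrawal), 3 (moving away) or 4 (licking or biting). Integrate max(mean grade − 1.2, 0) over force, from the preoperative force scoring 1.2 to the strongest filament. Claim recovery only if the confidence interval for the operated-side area change, sham minus naive, excludes a meaningful excess. Findings vary between labs, so check your own cohort.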